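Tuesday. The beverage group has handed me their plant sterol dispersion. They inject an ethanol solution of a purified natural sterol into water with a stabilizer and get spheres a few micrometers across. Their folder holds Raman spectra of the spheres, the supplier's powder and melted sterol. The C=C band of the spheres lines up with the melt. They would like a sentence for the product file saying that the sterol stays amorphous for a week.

Above all, I need to test the wet spheres directly for crystalline order. Their band argues only against the supplier's crystal form. Another form could share the melt's position, and crystals growing inside a droplet can leave it round.

The sterol is a single enantiomer, so its crystals lack an inversion center and second harmonic imaging is suitable. I will sample the surface layer, bulk and sediment immediately, after half an hour, and then daily. Real signal must form a narrow peak at half the laser wavelength, which distinguishes it from fluorescence. I will overlay Raman maps to check that it comes from sterol. Dark spheres need a polarization sweep, and the powder will show whether I can detect sterol crystals at all.

Next I will compare full spectra, including 2850–3100 cm⁻¹, looking for shifts or shoulders. Anything suspicious goes for diffraction, preferably wet, since drying could change it.

I don't know how likely this is for sterols, so I will check a second batch too. They get their sentence only if everything matches the melt and no order appears all week.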